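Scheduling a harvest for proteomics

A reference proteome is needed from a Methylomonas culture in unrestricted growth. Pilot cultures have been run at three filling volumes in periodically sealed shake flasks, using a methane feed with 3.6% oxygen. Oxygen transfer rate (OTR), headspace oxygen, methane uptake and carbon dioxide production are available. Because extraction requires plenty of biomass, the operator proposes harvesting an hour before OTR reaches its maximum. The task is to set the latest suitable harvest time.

The harvest must precede the first slowing of exponential growth. In air, this is usually close to the plateau. With a few percent oxygen, OTR rounds off over several hours, so the proposed sample would probably contain cells already adjusting to oxygen shortage.

A likely contributor is the changing driving force. In OTR = kLa × (C* − C), kLa is the transfer coefficient, C is dissolved oxygen and C* is saturation under the current headspace. Headspace oxygen falls during closures and across cycles as respiration grows, taking C* down with it.

1. Plot ln(OTR) against time for the intended fill. Fit only the straight section and mark where the data fall persistently below it. This is the decisive time.

2. Calculate kLa × C* for the feed gas. A slow approach to slightly below this ceiling is consistent with transfer limitation.

3. Estimate fractional loss per closure as OTR × liquid volume × closure time × RT / (oxygen partial pressure × gas volume). With mol/L/h, litres, hours, kelvin and bar, R is 0.08314. Inspect the raw trace for drift too. Small dips do not justify a later harvest.

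4. Compare fills. Larger ones should slow earlier and plateau lower. Check also that methane uptake stays well below its own transfer capacity.

5. Examine the molar ratios. Increases in oxygen consumed and carbon dioxide released per methane warn that metabolism is changing.

6. Repeat with extra nitrate, since its exhaustion can give similar signs. An unmoved bend argues against nitrate shortage.

7. Harvest with a margin before the time marked in step 1, following the live OTR. Pool additional flasks if biomass is short.

The evidence for this behaviour is narrow, and oxygen affinity may share responsibility. Timings must therefore come from the culture's own pilot curves.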